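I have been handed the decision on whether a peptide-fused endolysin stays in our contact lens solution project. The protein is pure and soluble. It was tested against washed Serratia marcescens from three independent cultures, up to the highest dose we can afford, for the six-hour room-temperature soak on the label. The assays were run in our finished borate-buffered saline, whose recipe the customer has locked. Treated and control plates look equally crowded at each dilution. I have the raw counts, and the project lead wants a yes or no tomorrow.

My first thought is whether the liquid could be hiding useful activity. That happens when a screening buffer is picked for convenience and its result is taken to describe the enzyme in general. A fusion can do nothing in salt-free Tris at pH 7.4 and still kill in HEPES or in more alkaline Tris. If we were free to choose the liquid, I would vary buffer, pH and exposure time together.

But this recipe is locked, and the assay was run in it at the real temperature and soak time. There is no gap between the test conditions and the conditions of use. Killing in some other buffer would not change the decision, so I can read these counts in the ordinary way.

1. I will check that each control received the same volume of enzyme storage buffer as its treated partner, and that samples were neutralized before plating.
2. I will convert colonies to CFU/mL by multiplying by the dilution factor and dividing by the plated volume in milliliters.
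3. I will make sure that the controls survived the soak.
4. For every culture and dose, I will calculate log10(control CFU/treated CFU) at six hours. I need to look at all the doses, since the highest is not necessarily the most effective.
5. I will compare those values with the project's preset threshold and note the spread between cultures.

If the arithmetic agrees with how the plates look, my answer is no, and I need no further experiments. I will write that the fusion gave no detectable killing of this strain in the finished solution during a six-hour soak at room temperature, and list the doses. That is enough to remove it from this project. I will keep the claim to this product, because that is what we tested.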